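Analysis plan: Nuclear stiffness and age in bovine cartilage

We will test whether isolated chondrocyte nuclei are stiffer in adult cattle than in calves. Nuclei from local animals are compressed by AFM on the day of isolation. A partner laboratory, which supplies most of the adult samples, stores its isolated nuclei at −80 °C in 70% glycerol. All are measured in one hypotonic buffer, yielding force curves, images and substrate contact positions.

Ages will be compared only within the same storage history, at matched indentation and frequency. Pooling could mistake storage for ageing, because thawed nuclei may stay roughly a quarter smaller in width and a third in height despite the shared buffer, potentially raising apparent stiffness.

Every fit will use that nucleus's measured width and height, and moduli will be plotted against size. Since the shrinkage is unverified in cattle, we will divide a local preparation and measure at least 20 nuclei fresh and 20 after the partner's storage procedure.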